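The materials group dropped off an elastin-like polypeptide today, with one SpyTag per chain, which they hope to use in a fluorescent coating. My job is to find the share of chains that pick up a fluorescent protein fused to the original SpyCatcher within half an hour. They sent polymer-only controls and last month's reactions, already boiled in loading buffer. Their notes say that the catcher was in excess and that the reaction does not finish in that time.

Loading last month's tubes would be quick, but would they still represent half an hour? Both partners were left over, and coupling can apparently carry on after boiling in SDS, perhaps because some catcher refolds. The bond is permanent, so another boil would remove nothing. Those tubes can give me only an upper bound.

I might be tempted to scale the answer down, since an error of about twofold seems possible. However, that figure is poorly supported, and nobody can tell me how it varies with storage conditions. I need a new reaction.

I will set up the gel first and then mix the proteins. At thirty minutes, I will add SDS buffer, heat for five minutes at 95 °C, and start electrophoresis at once. Dividing the free polymer's intensity by that of an equally loaded polymer-only lane, then subtracting from one, gives the coupled share.

To see whether waiting matters for this material, I can keep part of the new sample for a month and compare it with today's value.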